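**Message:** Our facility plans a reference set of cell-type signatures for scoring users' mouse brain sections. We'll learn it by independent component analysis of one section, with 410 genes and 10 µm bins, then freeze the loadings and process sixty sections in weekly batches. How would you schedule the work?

**Reply:** Everything downstream will inherit groupings learned from very small parcels of data. When parcels carry few counts, features of one source can emerge separately, probably because they so rarely coincide.

Your parcels are bins holding cell fragments, so a frozen "endothelial signature" might be one gene. Users would then read any drop in that transcript as a loss of vessels, and correcting it would mean rescoring every batch.

Put a width comparison first on the calendar. Cell-sized bins can yield single-gene components with such panels, whereas roughly 40 µm preserves multigene signatures of scattered cells. Analyse the reference at 10, 20, 30, 40, 60 and 90 µm, counting genes at least three standard deviations from each component's mean loading. Select a width safely above where single-gene components multiply, verify that each expected cell type has several markers, and only then freeze the loadings and start the batches at that width.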